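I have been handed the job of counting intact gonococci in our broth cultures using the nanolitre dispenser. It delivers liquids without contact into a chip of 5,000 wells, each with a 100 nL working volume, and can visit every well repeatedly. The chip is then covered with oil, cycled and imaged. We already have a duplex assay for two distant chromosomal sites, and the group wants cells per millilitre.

My first thought is to put cells and reagents in one reservoir and dispense once. But gonococci can lyse in alkaline PCR reagents, and they would sit there throughout the run. Their DNA fragments would land in different wells, lowering my cell count and raising the apparent free DNA. Adding cells just before pressing start would only trim that exposure. Since the dispenser can revisit wells, I can isolate each cell first, so that both sites stay together if it bursts.

1. I will check with dye that a second delivery causes no splashing between wells, and keep the chip humid so that the first drops do not dry.
2. I will dilute the culture in fresh Graver-Wade medium to about 5,000 cells per mL, which gives 0.1 cells per 20 nL.
3. I will dispense 20 nL of this suspension alone into each well. This is the step that protects the count.
4. Through a clean line, I will add 80 nL of cell-free mix, comprising 50 nL of 2x master mix plus primers, probes and water.
5. I will cover the wells with oil immediately and cycle, beginning with 10 minutes at 95°C.
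6. I will find the fractions negative for each site, qA and qB, and for both, q0. Cells per well equals ln[q0/(qA × qB)], which allows for chance pairings. Dividing by 0.00002 mL and multiplying by the dilution factor gives the culture concentration.

For validation, I need plate counts across a dilution series. I will also run supernatant from a 15-minute spin at 1,000 × g. It should show few doubles, although long fragments can produce some, and about as many singles as the suspension. Extra singles in the suspension would suggest handling damage, perhaps from the nozzle. I cannot say how much I gain over rapid premixing on this instrument, so one chip will be premixed to find out.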